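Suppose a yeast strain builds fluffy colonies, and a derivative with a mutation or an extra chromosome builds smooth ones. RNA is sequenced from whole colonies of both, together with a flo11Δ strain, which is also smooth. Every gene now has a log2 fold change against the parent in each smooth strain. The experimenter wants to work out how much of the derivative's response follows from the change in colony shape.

Approximate each gene's log2 fold change as a sum. Let M be the effect of lost structure, F the effect of losing Flo11 apart from shape, and G the derivative's other effects.

The deletion then measures M + F. A derivative that represses FLO11 measures M + aF + G, where a reflects the strength of repression. The two can agree even when M is zero. F can be large, since deleting FLO11 alters many genes, including its regulators TEC1 and MGA1.

Isolating M therefore requires a smooth mutant that largely preserves FLO11 expression, such as cis3Δ. It measures roughly M + S, where S represents its own side effects. Every equally smooth strain contains M, so the quietest gives the best estimate, which can be very small.

Build two cis3Δ isolates, confirm smoothness and FLO11 expression, and sequence them alongside the other strains. Changes of similar size in all smooth strains are candidates for M. Those shared only by the derivative and flo11Δ suggest F, and those unique to the derivative suggest G. Flo11 signaling is inferred, so test it by restoring FLO11 expression in the derivative.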